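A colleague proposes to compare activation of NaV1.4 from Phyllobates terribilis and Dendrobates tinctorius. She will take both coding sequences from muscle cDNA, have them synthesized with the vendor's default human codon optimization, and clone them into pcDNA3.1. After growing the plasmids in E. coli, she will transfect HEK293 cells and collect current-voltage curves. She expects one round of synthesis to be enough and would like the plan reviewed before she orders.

The synthesis order needs revising. Both genes recombine in E. coli in this vector even after commercial codon optimization, so she risks paying twice. Versions recoded to differ as much as possible from the original DNA are stable and produce functional channels.

She should establish each reference by directly sequencing cDNA PCR products, then change as many bases as possible while preserving the protein. After confirming the translations, she should order with automatic optimization switched off.

Is this sure to work? No, a new design carries no guarantee. The approach works for these two genes, but the cause of the instability is unsettled, and no algorithm or required divergence is established. Nor is it shown to beat a low-copy vector.

She should therefore grow about ten clones normally and in a strain for unstable DNA at 30 °C, beside a stable plasmid with the same backbone. She should regrow at preparation scale, digest, and fully sequence those with the expected bands. Recordings need mock-transfected controls, as the currents will be small. I recommend proceeding with the divergent designs.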